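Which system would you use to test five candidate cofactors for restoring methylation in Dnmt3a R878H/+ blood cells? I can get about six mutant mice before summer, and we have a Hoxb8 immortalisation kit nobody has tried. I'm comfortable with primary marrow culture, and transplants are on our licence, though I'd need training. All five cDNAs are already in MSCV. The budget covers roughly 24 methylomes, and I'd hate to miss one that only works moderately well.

I'd use primary marrow culture, splitting each mouse's cells across all the constructs. You already know the system, and comparing within mice gives you the best chance of seeing a moderate effect.

- Use three mutants, each with five candidates, empty vector and wild-type Dnmt3a as a positive control. Three wild-type cultures with empty vector bring that to 24 methylomes.
- Prestimulate c-Kit-enriched cells overnight in SCF, TPO and FLT3 ligand at about 50 ng/ml each, plus IL-3 and IL-6 at 10 ng/ml, then transduce on RetroNectin on two consecutive days.
- Harvest around day 14, sorting transduced cells with the same progenitor gate so that differentiation doesn't mimic rescue. Freeze spare pellets at days 0 and 7, and confirm expression.
- Score the average gain over empty vector across predefined hypomethylated regions, which is much more sensitive than testing them individually.

Expect some remethylation with empty vector alone, probably because culture keeps the remaining functional DNMT3A highly expressed. The amount is uncertain, so compare days 0 and 14 by amplicon in your first mouse. If culture closes half the gap, detecting the same fractional rescue takes about four times the replicates.

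Keep the other three mice to retest hits and borderline candidates with inexpensive amplicons, or all five if the gap is narrow.

Transplants are better if methylation needs months to recover, so start training now and use them for your best candidates, or if the positive control barely exceeds empty vector. Check that control by amplicon before buying methylomes. Hoxb8 cells suit later mechanistic work needing large numbers, but setup time and clonal drift make them a riskier screen. Freeze some viable marrow to keep that option open.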